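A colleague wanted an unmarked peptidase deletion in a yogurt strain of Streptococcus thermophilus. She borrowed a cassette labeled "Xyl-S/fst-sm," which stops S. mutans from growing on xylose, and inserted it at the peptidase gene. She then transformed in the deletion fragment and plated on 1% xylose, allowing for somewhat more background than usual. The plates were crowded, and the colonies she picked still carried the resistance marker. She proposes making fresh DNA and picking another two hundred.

Cassettes that select equally well in one species can differ a thousandfold in a close relative because of one repressor residue. XylR(A7S) and XylR(A7T) both work with fst-sm in S. mutans, but essentially only A7T selects in S. gordonii. Her label does not identify the allele, and her plan does not allow for complete failure.

Before picking more colonies, she should sequence the repressor, promoter, ribosome binding site, and toxin gene, and check the host for a matching antitoxin. She should then insert both variants at the peptidase gene and plate dilutions of several clones with and without xylose. Dividing uninduced CFU/mL by induced CFU/mL gives the selection ratio, R. She needs at least 1,000, with normal uninduced growth.

If R is near one and one cell in a thousand is edited, a reliable screen takes roughly 3,000 colonies, so she should change the variant. If both fail, a second locus will help separate host effects from site effects. Experience with oral streptococci cannot say which variant, if either, will work in her strain.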